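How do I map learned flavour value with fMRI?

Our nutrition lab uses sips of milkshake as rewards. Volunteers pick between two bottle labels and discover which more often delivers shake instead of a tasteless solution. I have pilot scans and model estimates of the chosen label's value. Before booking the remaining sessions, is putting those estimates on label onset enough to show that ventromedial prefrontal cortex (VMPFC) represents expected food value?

Best answer: People tend to be surest of their choice when the option they picked is worth most, whether it pays in cash or milkshake. VMPFC activity correlates with that sureness too, so your food value map could partly be a confidence map. Your pilot has no measurement that separates them.

In the remaining sessions, have volunteers rate their chance of having picked the better label, from 50% to 100%, on every trial before the sip arrives. Attach both the rating and chosen value to label onset in the same GLM, with separate events for the button press, rating and delivery. Z-score the two within each person and run, or their betas will be in different units. Switch off serial orthogonalisation, which gives the shared variance to whichever comes first.

Extract both betas from an independently defined VMPFC region, test each against zero, and compare them with a paired t-test. Your claim needs value to survive. Look at the predictors' correlation as well, since a high one blurs both estimates, and remember that the two signals may coexist.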